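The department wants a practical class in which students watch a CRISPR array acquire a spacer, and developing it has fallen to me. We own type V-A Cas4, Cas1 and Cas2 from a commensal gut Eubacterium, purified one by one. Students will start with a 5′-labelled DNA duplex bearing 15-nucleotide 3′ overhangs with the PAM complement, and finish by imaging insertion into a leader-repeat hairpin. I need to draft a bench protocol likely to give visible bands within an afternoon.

The usual shortcut is to hand out one premixed enzyme cocktail, as type I work would suggest. Its flaw is that type V-A Cas1 can shut down Cas4. Without trimming, the whole class could end up with no integration band. My draft therefore lets Cas4 work before Cas1 ever reaches the tube.

1. I will make a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. The DTT is essential because Cas4 needs reductant.
2. Before term, I will vary Cas4 dose and time, since the free enzyme can eat the entire substrate. The PAM complement should stall it. I want a lasting shortened band, ideally 27–29 nucleotides with overhangs of 4–6. Overhangs below 3 will not support full-site integration.
3. Students will incubate about 10 nM duplex with Cas4 alone. My starting condition is 5 µM for 30 minutes at 18 °C, as nanomolar amounts are unlikely to be enough.
4. They will then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and incubate for 30 minutes at 30 °C. The surplus Cas2 encourages full-site products.
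5. They will stop with EDTA and proteinase K, then resolve half-site and full-site products by denaturing PAGE.

My rehearsal needs staged, simultaneous and Cas4-free reactions on one gel, plus pre-trimmed DNA without Cas4 to check the integrase. Cleavage with and without Cas1 will reveal any inhibition, and a catalytic Cas4 mutant will expose contaminating nucleases.

The order effect rests on qualitative Francisella gels, so that rehearsal decides whether our species behaves likewise. I cannot assume manganese, 37 °C or a plasmid target would rescue a cocktail. If I need a single addition, I will try co-expressing and co-purifying the three proteins. The handout will not claim correct PAM removal or orientation unless I sequence the junctions.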